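Deletion mapping tells you where a wheat marker lies: if it amplifies from a line missing a chromosome end, you place it outside that end. But the standard line 1AL6 retains some supposedly deleted material, probably relocated. The band is real and the inference wrong, because a trusted stock already held what you were detecting.

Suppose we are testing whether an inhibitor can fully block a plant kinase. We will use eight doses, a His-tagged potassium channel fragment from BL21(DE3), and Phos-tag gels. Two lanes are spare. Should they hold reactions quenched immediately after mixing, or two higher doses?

Here again we assume that a stock is empty of our signal, and anything it supplies will be misassigned. BL21 is our wheat line, and phosphate already on the fragment is the retained DNA. No inhibitor could remove that band, so complete inhibition would look partial at any dose.

Choose the quenched reactions. A fragment can be phosphorylated when it leaves E. coli, even without a kinase domain. The host probably does it, though the evidence is narrow. If your starting protein has a phosphatase-sensitive slow band, you can clean up the protein and keep your strain, whereas the wheat mapper must switch lines. Treat it with alkaline phosphatase, repurify on Ni-NTA to remove that enzyme, and calculate inhibition only from the shift gained above time zero.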